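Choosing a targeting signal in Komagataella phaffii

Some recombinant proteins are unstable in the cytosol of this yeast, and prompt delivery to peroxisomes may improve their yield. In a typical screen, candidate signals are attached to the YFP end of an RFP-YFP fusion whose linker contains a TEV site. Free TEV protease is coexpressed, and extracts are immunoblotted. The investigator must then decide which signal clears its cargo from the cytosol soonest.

Base this decision on where the RFP ends up. Protease can probably accompany its folded substrate into peroxisomes and cut there, so signals differing tenfold in import before cleavage may give matching bands. RFP, however, reaches the organelle only if import precedes cutting. At equal reporter and protease expression, outline peroxisomes in confocal YFP images, subtract background, and divide mean peroxisomal by mean cytosolic RFP brightness. Provided peroxisomal volumes are similar, choose the highest ratio. The evidence comes from Saccharomyces and protease entry is inferred, so compare images with blots in your own host.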